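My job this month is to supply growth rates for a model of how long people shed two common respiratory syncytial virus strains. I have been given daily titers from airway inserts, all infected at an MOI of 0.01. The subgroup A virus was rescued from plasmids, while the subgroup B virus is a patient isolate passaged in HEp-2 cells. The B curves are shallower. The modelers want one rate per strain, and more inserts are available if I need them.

Most people would fit a line to the rising log titers and hand over the slopes. But my B slope could partly reflect defective particles from passage, which compete with intact virus and trigger interferon. Every shedding prediction would then inherit a quirk of one preparation, and data at 0.01 alone cannot reveal it.

Before fitting, I need both viruses at 0.001, 0.01 and 0.1 in a single culture batch, with at least three inserts each. I'll specify 0.001 as the intended source of the rates, provided all those inserts become infected. Then I'll ask whether the gap depends on dose, using a model that allows for repeated sampling.

If B is slower throughout, separate rates are defensible. If it keeps pace at 0.001 and flattens only above that, the original slope is probably an artifact, and I'll rerun the two extreme doses with an independent B stock. Little evidence establishes 0.001 as low enough for every virus, so the rates stay provisional until these checks agree.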